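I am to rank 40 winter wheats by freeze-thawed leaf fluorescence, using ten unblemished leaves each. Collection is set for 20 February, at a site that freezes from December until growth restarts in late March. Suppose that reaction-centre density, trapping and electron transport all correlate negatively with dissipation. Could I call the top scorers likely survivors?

Existing injury would be the usual objection, but I am taking only unblemished leaves.

I am also inheriting material whose past I didn't control, and physiology outlasts the conditions that shape it. Yeast held too long in slow culture, for instance, later survives near-starvation less well. In this assay, the trouble arises when leaves have hardened but met little frost, and so predict survival weakly.

Mine will have had over two months of natural frost, with spring still weeks away. That is when the method works best, and the negative correlations would support adequate acclimation without any survival data. I can keep the date, rank on those three measures per cross-section, and report the highest scorers as the likeliest survivors.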